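An MRI researcher would naturally assume that an axon radius which repeats from scan to scan can be trusted. But two formulas, using the signal's directional mean and its directional variance, can give persistently different radii from the same scans. Signal from neighbouring glial cells is one possible reason.

A zoologist asking whether third molars are larger than a developmental model predicts can get yes from crown length and no from crown area, since area also depends on width. Measuring more jaws won't reconcile them. Both researchers have error bars that omit the choice of measure.

Try the following exercise.

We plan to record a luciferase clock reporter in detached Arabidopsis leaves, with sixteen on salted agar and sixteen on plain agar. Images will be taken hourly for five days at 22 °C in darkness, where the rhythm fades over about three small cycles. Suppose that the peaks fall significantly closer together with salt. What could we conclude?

The solution starts by matching leaves to jaws or scans, and peak spacing to crown length or a single radius formula. The test addresses variation among leaves, but leaves open whether another measure of period would agree. If salt reshapes the fading wave, its last peak could arrive early without the clock running faster.

So far, we could conclude only that peak spacing shortens. In weakly rhythmic cell lines, period estimators can give significant effects of opposite sign, probably through such reshaping. For leaves this is a suspicion, which the same images can test. Using one time window, analyse peaks, troughs, rising crossings, falling crossings and a damped cosine fit separately, correcting for five tests. Claim a shorter period if all point that way, even if some miss significance. An effect in peaks alone is tentative, and significant lengthening by another estimator leaves the question unresolved.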